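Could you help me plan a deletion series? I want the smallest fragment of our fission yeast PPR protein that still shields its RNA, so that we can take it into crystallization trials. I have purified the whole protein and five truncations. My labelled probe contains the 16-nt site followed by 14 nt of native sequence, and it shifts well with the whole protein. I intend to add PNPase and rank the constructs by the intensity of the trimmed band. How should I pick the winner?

Change the probe first, because even your whole protein may give no trimmed band. Once PNPase engages a 3′ tail, it can digest through a short bound site, probably dislodging the protein. Your 14 nt could make all six constructs look inactive.

Order a 5′-labelled RNA that stops at the last base of the site, or one base later, with a 3′ hydroxyl. Keep 0–2 nt upstream. If the native motif has a longer form, use all of it. One nucleotide per repeat is a fair guide, although your annotation may have missed repeats.

Try the whole protein on both probes first. The tail effect is known qualitatively from a single yeast protein and other labs have had mixed results, so see how yours behaves.

Begin by leaving trace RNA with about 1 µg protein in 15 µL on ice for 20 minutes. Add 0.2 µg PNPase, with magnesium and phosphate at 2 mM each, and incubate for 30 minutes at 25°C. Run a denaturing gel and calculate:

Survival = full-length signal with protein and PNPase ÷ full-length signal with protein alone.

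You should see no smaller band, and partial survival is usable. To trust it, you need degradation when BSA replaces your protein, increasing survival with dose, and no protection of a nonbinding RNA matched for length and composition.

Next, titrate the truncations at matched molar concentrations. Give each its own protein-only lane, since nuclease contamination varies between preparations. Take forward the shortest one whose survival curve approaches that of the whole protein. Test any failures by gel shift on the new probe, as they may still bind.

Should you also want the 3′ boundary, try yeast Dis3 on a separate RNA with about 9 nt before the site and 12 nt after it. Those flanks predict a product of 28–30 nt.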